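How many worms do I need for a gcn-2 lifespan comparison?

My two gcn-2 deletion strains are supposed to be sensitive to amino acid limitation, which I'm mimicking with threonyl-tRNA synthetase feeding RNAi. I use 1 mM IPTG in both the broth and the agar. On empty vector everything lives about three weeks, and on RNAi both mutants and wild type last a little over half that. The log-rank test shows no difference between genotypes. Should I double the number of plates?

Best answer: Turn down the IPTG before adding plates. Your wild type is losing nearly half its life, which suggests that the enzyme is too depleted for GCN-2 to help. If having the pathway no longer buys any time, extra worms will just measure the same overlap more precisely.

What you want is a dose at which wild type loses only about 15–20% of its lifespan. To find it, grow your HT115 overnight in LB plus 50 µg/mL ampicillin and 10 µg/mL tetracycline, and dilute into LB with just ampicillin. Split that culture and induce at 0.25 mM, with 0.1 and 1 mM on either side. Choose an induction time of 2–4 hours and stick to it, and always seed at the same density.

Change your agar too. Putting gently induced bacteria on 1 mM plates could bring the strong knockdown right back. Matching agar to broth is a sensible first try, though you will have to calibrate it. Put the worms on as late L4s or young adults to avoid larval arrest.

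Once the pilot gives you a dose, run all three strains on it, ideally with a second dose, alongside empty vector induced the same way. Use qRT-PCR to make sure the strains are silenced to a similar extent. Repeat your log-rank tests, and work out 1 − (mean lifespan on RNAi / mean lifespan on vector) for each strain. Sensitivity shows up as a larger value in the mutants. This is when extra plates pay off, since you may be looking for a lifespan gap of only about a tenth.

There isn't much evidence behind 0.25 mM specifically, and some clones remain too harsh at that level. Go lower if everything still dies early together, and higher if nothing responds.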